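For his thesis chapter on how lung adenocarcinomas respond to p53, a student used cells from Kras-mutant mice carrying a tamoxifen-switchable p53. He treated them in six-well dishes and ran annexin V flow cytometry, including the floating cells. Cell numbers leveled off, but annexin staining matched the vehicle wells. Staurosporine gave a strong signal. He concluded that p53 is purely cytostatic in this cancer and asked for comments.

Testing monolayers with a staurosporine control is standard practice, but it leaves a gap. Staurosporine shows that the assay detects death. It cannot show that the culture permits death driven by p53. Kras-driven lung tumor cells may survive p53 restoration on plastic even though it triggers apoptosis along with arrest in 3D matrix and in the animal.

He should base the chapter on colonies grown for two days in a 3:2 mixture of Matrigel and medium, keeping dishes for comparison. Both formats get 100 nM 4-hydroxytamoxifen or vehicle daily, as do cells without switchable p53. After three days, he should apply calcein AM and ethidium homodimer directly to the gels, because extraction can lose dead cells, and calculate dead / (live + dead). An increase in both that fraction and cleaved caspase-3, extending beyond the cores of large colonies, supports apoptosis.

The evidence for this format effect is narrow, and other labs' findings are mixed. He should check it in several independent lines and present both formats.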